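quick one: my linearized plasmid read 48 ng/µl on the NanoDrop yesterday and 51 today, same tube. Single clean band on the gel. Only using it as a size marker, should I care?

No, a 3 ng/µl difference is ordinary NanoDrop variation, and a size marker doesn't depend on exact concentration anyway. Call it 50 ng/µl and load about 2 µl per lane for a clear band.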